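How dead is something that has been disabled? I have been reading about a plant protease whose target can still be cut after the residue beside the cut is mutated. The change probably creates another site one residue away, so a supposedly resistant protein yields ordinary-looking fragments.

Calcium channels offer something similar. Pore mutants can flatten the standard calcium entry assay while cells go on producing calcium spikes, probably fed by influx too small to detect. The spikes then look independent of the channels. In both cases, a partial block passes for a complete one.

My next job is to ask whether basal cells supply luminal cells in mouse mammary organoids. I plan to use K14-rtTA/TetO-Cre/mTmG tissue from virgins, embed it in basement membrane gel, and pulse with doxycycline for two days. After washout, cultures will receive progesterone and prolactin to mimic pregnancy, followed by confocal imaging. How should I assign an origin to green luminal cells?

I would be treating a switch as fully off throughout a long chase. Any remaining activity matters when the response is sensitive, and here one brief burst marks a cell forever. Washout is my disabling mutation, stray Cre my residual cutting or influx, and green luminal cells my fragments or spikes. I would overestimate conversion. The resemblance is only one of logic, and whereas a better mutation can tighten a block, more washing cannot stop something that needs no inducer.

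In mice, this driver can label luminal cells during pregnancy without doxycycline, despite strictly basal labeling in virgins, so small luminal clones at lactation are probably leak. Whether hormones reproduce that in a dish is only my suspicion. I will split each mouse's organoids into pulsed and never-induced cultures, give both identical hormones, and fix them together. I will count luminal clones per amount of epithelium, with donor mice as replicates, and consider basal origin only for an excess over the never-induced cultures.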